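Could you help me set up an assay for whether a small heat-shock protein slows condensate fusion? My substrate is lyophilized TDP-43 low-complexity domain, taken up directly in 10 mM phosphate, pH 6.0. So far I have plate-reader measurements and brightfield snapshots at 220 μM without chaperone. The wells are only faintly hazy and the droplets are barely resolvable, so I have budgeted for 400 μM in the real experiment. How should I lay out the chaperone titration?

What stands out is the faint haze at 220 μM, roughly ten times a concentration at which this domain can already form droplets in your buffer. You are unlikely to be near saturation. When this much sticky protein dissolves at once, growth can halt at tiny droplets that never merge, and turbidity can be lower than in a weaker sample. Going to 400 μM would probably leave the chaperone no fusion to slow, so establish a working control first.

1. Mix a fresh 220 μM sample with an equal volume of the same buffer. Follow images and OD600 for several minutes. Bigger droplets or a cloudier well suggest that you overshot, although fusion may need further dilution. Don't label the specks aggregates on appearance alone.
2. Prepare 20, 40 and 80 μM separately. This is the decisive step, because the useful range can be narrow. If you can afford only one sample, make it 40 μM.
3. Measure and match the final pH. More powder brings more residual purification acid.
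4. Film each sample at the same time after dissolving. Choose the one with droplets a few micrometers across and the highest ratio of mergers to contacts, however cloudy it is.
5. Follow thioflavin T at that concentration, and schedule all movies within the lag before fluorescence climbs.
6. Titrate the chaperone into that condition, keeping pH and carried-over storage buffer identical in every well, including the control. If that buffer adds salt, repeat the concentration screen with it present. Compare merger fractions and rounding times.

Yeast RNA at 20 ng/μL can restore fusion at around 100 μM protein, but I would omit it here because it adds another binding partner.

These concentrations come from limited, qualitative evidence on one tagged construct, and the cause of stalling is unsettled. Confirm the window with each new preparation.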